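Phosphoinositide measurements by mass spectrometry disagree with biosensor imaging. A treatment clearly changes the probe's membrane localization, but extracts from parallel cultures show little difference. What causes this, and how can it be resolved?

Most often, the probe reports one accessible membrane pool, while mass spectrometry averages all membranes and cells, usually without separating isomers. In rough order of likelihood:

- A local change is diluted or masked by another isomer. Check what fraction of cells respond, then use sorted cells, membrane fractions or isomer-resolving chromatography.

- Timing or conditions differ. Match density and temperature, and quench directly in cold acid at the imaging peak.

- The probe responds to something else, such as IP3 for PLCδ1-PH or Arf1 for FAPP1-PH. Try Tubby-C or P4M, respectively, with a membrane marker to control for shape changes.

- Normalizing to PI hides a loss because PI fell too, as it can after combined PIP5Kα/γ knockdown. Check PI against its internal standard and cell number, and try acute treatment if it shifts.

Start with a second probe and a positive control measured both ways, such as ionomycin for PIP2 loss. If both probes move, PI is stable and the extracts detect only the control, a local or isomer-specific change is likeliest.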